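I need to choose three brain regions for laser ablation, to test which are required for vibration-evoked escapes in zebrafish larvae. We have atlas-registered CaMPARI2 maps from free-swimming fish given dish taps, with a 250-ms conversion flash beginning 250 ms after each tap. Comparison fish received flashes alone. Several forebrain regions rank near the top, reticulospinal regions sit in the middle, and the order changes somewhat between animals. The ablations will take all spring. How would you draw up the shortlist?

I would repeat the mapping with a later flash before committing to targets. Your flash follows the escape closely, but CaMPARI2 generally captures such a burst better when illumination begins 500-750 ms after the stimulus. The probable reason is that calcium accumulates and the protein becomes convertible with a lag. At 250 ms you could lose a third to a half of the enrichment in the best hindbrain regions, and the extra variability can shuffle your ranking.

1. Establish the delay first. The evidence covers a narrow set of conditions and labs disagree, so test onsets of 250, 500, 750 and 1,000 ms in about ten fish each. Name your auditory and reticulospinal benchmark regions in advance, and select the onset that labels them strongly and reproducibly.
2. Collect new maps at that onset, with 750 ms as the working default. Use about 100 taps spaced 45 s apart, each followed by 250 ms of 405-nm light at a measured irradiance near 1.1 W/cm². Expect some habituation.
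3. Give controls both taps and flashes, with each flash ending at tap onset. Light alone does not match slow changes in behavioral state, which might account for your forebrain candidates. Make sure the groups escape at similar rates.
4. Register the brains and obtain R, the red/green ratio, for each region. Score every region in every fish as log2(R / median control R).
5. See whether known auditory and reticulospinal regions now rank near the top. If they remain weak and erratic, return to the delay before raising the dose. Inspect green expression too, because a pan-neuronal line can miss Mauthner cells.
6. Shortlist three regions whose enrichment is both large and consistent across fish.

Those maps will identify activity associated with the tap, and your ablations can then test whether the escape depends on it.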